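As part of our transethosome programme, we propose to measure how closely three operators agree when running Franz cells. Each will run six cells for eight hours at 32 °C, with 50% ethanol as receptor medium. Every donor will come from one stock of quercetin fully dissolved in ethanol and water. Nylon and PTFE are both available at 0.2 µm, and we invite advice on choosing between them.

I paused over the porous barrier, because such materials can detain some samples more than others and so invent differences. In transethosome work, membranes that pass free quercetin equally well can put formulations in different orders, probably because vesicles associate with the polymer. A solution test then approves a membrane for samples that it doesn't represent.

That failure requires the real donors to differ from the test solution. Yours are that solution, with no lipid and the same composition in every cell. Some quercetin may be retained, but all three operators face the same loss.

The ordinary selection is therefore sufficient. Soak each candidate in receptor medium for an hour, confirm that your stock crosses promptly and reproducibly, and give everyone the same membrane from one lot.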